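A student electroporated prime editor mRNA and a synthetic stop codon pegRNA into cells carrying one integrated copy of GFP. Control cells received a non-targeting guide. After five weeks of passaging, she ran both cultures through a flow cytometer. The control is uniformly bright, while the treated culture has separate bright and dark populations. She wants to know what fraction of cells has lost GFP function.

**1. When does fluorescence loss overstate editing?**

It tends to while the editor is present, because a targeted nickase can lower protein without editing or lowering mRNA. Such samples need sequencing and a control pairing the same pegRNA with nickase lacking reverse transcriptase.

**2. Does that apply here?**

No. After five weeks, the delivered RNA and the editor made from it are gone.

**3. What should she calculate?**

She should gate on live single cells, set the GFP threshold using the control, and report the dark percentage as the fraction lacking GFP function.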